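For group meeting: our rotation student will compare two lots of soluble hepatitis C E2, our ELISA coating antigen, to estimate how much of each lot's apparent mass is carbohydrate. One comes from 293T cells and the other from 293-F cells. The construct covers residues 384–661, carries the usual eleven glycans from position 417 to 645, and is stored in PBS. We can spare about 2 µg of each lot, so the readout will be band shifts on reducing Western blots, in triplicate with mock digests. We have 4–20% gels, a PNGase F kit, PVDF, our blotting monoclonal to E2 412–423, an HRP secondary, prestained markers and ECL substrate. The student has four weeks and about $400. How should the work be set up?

We have 278 residues, so the bare chain should run near 31 kDa plus any tag, and eleven glycans could add 20 to 30 kDa. Material looks sufficient: at 50 ng per lane, three digests and three mocks use 300 ng of each lot. PBS shouldn't trouble PNGase F, and mammalian N-glycans should come off denatured E2, provided we add the kit's NP-40 to protect the enzyme from SDS. Loading the reactions directly leaves little opportunity to lose protein.

But what exactly reaches the membrane? PNGase F turns each glycosylated asparagine into aspartate, and two of those, 417 and 423, lie within our antibody's epitope. We would be probing a changed sequence with two new negative charges. Our monoclonal may well tolerate that, depending on which side chains it touches, but we can't tell from its mapped range. If it doesn't, the fully digested band could vanish, or we could mistake a minor, partly digested species for the endpoint and underestimate the carbohydrate. The mocks would look perfect either way.

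Could we use a protein stain instead? PNGase F runs around 35 kDa and would probably obscure our product, so we still want an antibody. A merely weaker signal is acceptable, since we are measuring position.

So let's spend the first week on one digest and mock per lot, blotted with our monoclonal. If each digest gives a clear, compact band near the predicted size, the student goes straight to triplicates, with both lots on the same gels. If it is missing, faint or too high, we put the $400 toward an antibody against the tag, if there is one, or a linear E2 epitope free of glycosylation sites, and reprobe first. We then report the shift divided by the mock's apparent mass as each lot's apparent N-glycan share.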